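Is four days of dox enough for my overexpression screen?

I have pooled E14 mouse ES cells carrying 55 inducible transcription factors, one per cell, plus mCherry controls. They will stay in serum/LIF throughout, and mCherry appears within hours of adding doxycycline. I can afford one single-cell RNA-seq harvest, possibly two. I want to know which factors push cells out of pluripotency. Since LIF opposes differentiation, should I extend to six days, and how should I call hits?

Go shorter, and harvest at about 24 hours. Strong factors remodel expression within 12–24 hours even with LIF present. Afterward their cells divide less and die more, while undifferentiated cells fill the dish. Relative representation falls roughly as exp(−Δr × t), where Δr is the net growth deficit and t is time. Losing one doubling daily leaves half at day one but a sixteenth at day four. You could still detect nearly every barcode and have too few cells to test your best factors.

Put any second harvest near 72 hours for slower factors, and keep the early hits regardless.

To call hits, remove the 55 factors' own genes and compute about 50 principal components. Take each cell's distance from the mCherry centroid, subtract the controls' mean distance, and divide by the standard deviation of their distances. Compare each factor with controls by Mann–Whitney test at adjusted P < 0.01. Confirm that pluripotency genes fall, and report cell counts beside scores.

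This schedule rests on limited evidence. Check it by inducing known strong and weak factors separately, measuring markers, counts, and death at 12, 24, 48, and 72 hours, and choosing the earliest clear response.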